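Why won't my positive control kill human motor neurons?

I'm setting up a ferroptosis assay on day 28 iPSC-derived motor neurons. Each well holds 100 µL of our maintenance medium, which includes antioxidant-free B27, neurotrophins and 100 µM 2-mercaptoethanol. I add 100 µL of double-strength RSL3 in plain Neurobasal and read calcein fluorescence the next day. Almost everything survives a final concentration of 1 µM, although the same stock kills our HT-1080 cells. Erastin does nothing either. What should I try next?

Best answer: Most people would first raise the dose, but that risks off-target toxicity while leaving a likely cause untouched. Your wells still contain 50 µM 2-mercaptoethanol (BME) after dosing. This thiol can shield neurons from RSL3 despite antioxidant-free B27, even though the drug acts on GPX4, beyond the cysteine supply that BME supports.

Not every lab sees this protection, and its mechanism is unsettled, so test it directly.

1. Read through all your formulations for thiols and antioxidants, then prepare two treatment media that differ only in BME.
2. Assign equally dense wells from a single differentiation to each medium. Rinse gently and replace the old medium in both sets. Getting the residual BME out of the BME-free set matters most.
3. Dilute RSL3 in each matching medium, halving from about 2 µM until you pass 1 nM, and treat for 24 hours. Give both sets their own DMSO controls and cell-free wells. Make sure the controls stay healthy without BME.
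4. Convert fluorescence to percent survival with 100 × (treated − blank) / (DMSO − blank), staying within each medium.
5. Divide the EC50 with BME by the EC50 without it. If survival with BME stays above half throughout, report the ratio as greater than the top dose divided by the BME-free EC50. Pick your positive control dose from the BME-free curve.
6. Verify that 1 µM liproxstatin-1 prevents the death and that RSL3 causes BODIPY-C11 oxidation. Use separate wells without calcein or GFP for that dye, since their green signals would interfere.

If your neurons cannot manage without BME, their survival won't establish intrinsic resistance. You could instead maintain GPX4 knockout neurons in ferrostatin-1 and see whether withdrawing it kills them.

Erastin may still fail after the change. Measure SLC7A11 expression before interpreting that result, because your neurons may lack its target.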